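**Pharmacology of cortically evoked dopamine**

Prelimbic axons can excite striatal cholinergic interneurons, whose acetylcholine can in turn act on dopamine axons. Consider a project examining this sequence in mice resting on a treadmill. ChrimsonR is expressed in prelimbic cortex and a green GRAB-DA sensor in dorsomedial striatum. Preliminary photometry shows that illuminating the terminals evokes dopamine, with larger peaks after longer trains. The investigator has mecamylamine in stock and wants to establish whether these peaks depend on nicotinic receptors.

Infuse the antagonist directly at the recording site through an optofluid cannula, an implant that joins an optical fiber to a fluid channel. Animals bearing plain fibers need added infusion access or must be replaced by a new cohort.

The extra surgery is justified because intraperitoneal dosing can produce a false negative. At 10 mg/kg, mecamylamine removes over half of a visual dopamine response but may do almost nothing to one evoked from cortical terminals. Local delivery reduces that same optogenetic response by more than half. Artificial drive may overwhelm a partial block, although this idea is untested and reducing the light cannot be assumed to help. Peripheral effects restrict further dose increases.

On the recording day, dissolve mecamylamine in sterile saline at 2 µg/µL, filter it, and fill a pump-mounted 10 µL gas-tight syringe. Acquire a baseline of about 7.5 minutes, with stimuli 30 seconds apart. Suitable initial stimuli are one, three or ten pulses (625 nm, 5.5 mW, 10 ms each), with trains at 20 Hz. Deliver 0.6 µL over 10 minutes at 0.06 µL/min, then present the series again. Every animal also receives an identical saline infusion, preferably on a different, counterbalanced day, to account for rundown and fluid effects.

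Score each response as its peak within two seconds of stimulation. Any z-scoring must use a single mean and standard deviation across both recordings, since separate scaling can conceal a change. Percent remaining is 100 × post-infusion peak / baseline peak. Compare it between drug and saline within animals at every pulse number.

A residual peak is expected and may simply reflect incomplete block. Support for the recipe is confined to one concentration and region, and it should not be generalized to spontaneous or reward-driven dopamine. Because the roughly 10 mM infusate may also inhibit NMDA receptors, verify that evoked cholinergic interneuron calcium signals are preserved.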